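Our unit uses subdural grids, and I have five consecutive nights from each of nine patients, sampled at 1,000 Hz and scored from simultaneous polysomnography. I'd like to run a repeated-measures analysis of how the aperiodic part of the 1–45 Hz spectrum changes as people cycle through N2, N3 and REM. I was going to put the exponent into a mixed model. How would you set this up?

Spectra recorded inside the skull usually have a bend, and its position is what mainly changes among sleep stages. That applies to grids as well as depth contacts, so use knee frequency as your response variable.

For every channel, night and stage, compute a Welch spectrum with 15-second windows. Fit log10 P = b − log10(k + f^χ) with up to eight peaks, 1–12 Hz wide. Check that BIC favours this over k = 0, convert to hertz using k^(1/χ), and flag knees beyond your range.

Then model log knee frequency with stage as a fixed effect, random intercepts for patients and their channels and nights, and patient-specific stage effects. Expect N3 to sit well below the others. Any excess of REM over N2 is less certain.

Your original model would mislead either way. A straight-line exponent would probably rank N3 above N2 above REM, largely because a lower knee leaves more of the band falling. The knee-model exponent would probably show almost nothing. Report both as secondary outcomes, and test χ against an equivalence margin chosen beforehand, since its stability is not firmly established.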